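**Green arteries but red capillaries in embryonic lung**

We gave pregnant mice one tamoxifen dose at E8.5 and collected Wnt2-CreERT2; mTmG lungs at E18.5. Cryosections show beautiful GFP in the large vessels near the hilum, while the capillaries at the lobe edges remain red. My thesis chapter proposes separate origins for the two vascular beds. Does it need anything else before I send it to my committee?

**Best answer**

Repeat the trace with R26R-EYFP. Although dimmer and also at Rosa26, it can label over ten times more cells with this driver. These progenitors do make capillary endothelium, which mTmG can miss because it recombines so seldom.

Cross driver heterozygotes to EYFP/mTmG mice, and compare labeled cells per live cell by flow within several litters. Stain thick sections with anti-GFP, then look for labeled endomucin-positive, VWF-negative capillaries. Treat their labeled fraction as a minimum. Your bright arteries cannot establish that unlabeled vessels arose elsewhere.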